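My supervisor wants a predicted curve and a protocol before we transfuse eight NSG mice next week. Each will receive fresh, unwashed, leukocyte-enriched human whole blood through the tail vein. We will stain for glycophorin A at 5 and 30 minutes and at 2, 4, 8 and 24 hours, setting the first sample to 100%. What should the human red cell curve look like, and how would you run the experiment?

Draw a curve that starts at 100%, rises above it over 2–4 hours, and then falls until few human red cells remain at 24 hours. Leave out any initial dip.

It is natural to treat the first sample as the whole dose, but much of the dose, perhaps a quarter to a half, can be out of circulation by 5 minutes. With your product, sequestered cells appear to come back. You are therefore dividing by a low point, and later samples will tend to exceed it. Washing would weaken this rise, and leukoreduced packed cells should simply decline.

Run the experiment as follows.

1. Sample pilot mice densely from 1 minute to find the trough.
2. Match body weights and give each mouse around one billion cells in 200 µl. Clearance seems saturable, so smaller doses disappear disproportionately fast.
3. Include about 20 µl of washed fluorescent mouse red cells as a tracer. Check their signal, since some GFP strains label only nucleated cells.
4. Measure the human-to-tracer ratio before injecting.
5. Fix one baseline time for all mice, ideally 2–3 minutes, and keep your 5-minute bleed for the planned plot.
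6. Divide each bleed's human-to-tracer ratio by the injected ratio to obtain recovery, which needs no blood volume estimate. Show it with the raw and normalized frequencies.
7. Verify that the tracer is stable. If it is, retain values above 100% as likely returning cells.
8. Compare any fitted half-life with the observed 50% crossing, because a linear fit can run about twice as long as a logarithmic one.

If you later compare red cell quality, switch to leukoreduced cells, with diamide-damaged cells as a positive control.

Promise your supervisor the direction of the rise but no particular height. The evidence comes from one laboratory, and the return of sequestered cells is an inference.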